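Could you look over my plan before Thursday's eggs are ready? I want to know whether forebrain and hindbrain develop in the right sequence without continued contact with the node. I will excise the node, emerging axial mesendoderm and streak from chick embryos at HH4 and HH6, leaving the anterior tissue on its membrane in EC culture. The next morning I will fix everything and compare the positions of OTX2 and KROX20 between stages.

Close the midline of every explant and fence it in tightly before incubation. With an open gap and loose confinement, the neural halves grow forwards, run into each other and are driven backwards. The resulting reversal of OTX2 and KROX20 could look like a stage-dependent need for the node.

Once the excised tissue is out, remove yolk and saline and slide the sides together with an eyelash knife. Make a complete ring of small burns in the membrane, just outside the explant, with a soldering iron at about 250°C. Check that the seam still touches, photograph the orientation and culture for about 24 hours.

Use both measures, since their separate effects are unknown. There is no established burn distance, so practise on spare embryos and film any that invert.

Include confined intact embryos and node-retaining explants at each stage. Co-stain for CHORDIN and separate the positives, expecting roughly a quarter at HH4. Some HH4 explants will lack KROX20 altogether, so score presence separately from order.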